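An immunologist would naturally assume that adding equal numbers of two bacterial strains gives macrophages equal doses. However, a serum-coated mutant can be engulfed more readily than its parent. The larger internal dose probably compensates for weaker stimulation, so the missing protein seems not to matter.

A psychologist might similarly assume that one masking pattern hides all flashed symbols equally. When it doesn't, a sorting rule that puts the faintest symbols together scores better, probably because a blank impression guides guessing. Each comparison carries a second difference, uptake or visibility, that also drives the result.

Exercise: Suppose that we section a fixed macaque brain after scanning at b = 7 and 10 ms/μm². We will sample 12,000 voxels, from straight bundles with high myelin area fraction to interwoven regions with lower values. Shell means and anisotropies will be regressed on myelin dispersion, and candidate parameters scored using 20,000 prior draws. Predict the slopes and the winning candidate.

Solution: This comparison also carries a second difference. Myelin density corresponds to uptake or visibility, and the diffusion signal to the immune response or accuracy. Anisotropy will fall with dispersion, as either explanation predicts. The spherical mean will also dip slightly, because the interwoven voxels contain less axon. Dispersion cannot cause that dip, so expect extra-axonal replacing intra-axonal fraction to win with high probability.

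That verdict reflects the density confound, and removing it takes joint regression. Stain for cells too, and fit myelin density, myelin dispersion, cell density and cell-stain dispersion simultaneously, all centred, with an intercept. Rescore using the new myelin dispersion slopes. The anisotropy decline should remain, the dip should effectively vanish in both shells, and orientation dispersion should come first.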